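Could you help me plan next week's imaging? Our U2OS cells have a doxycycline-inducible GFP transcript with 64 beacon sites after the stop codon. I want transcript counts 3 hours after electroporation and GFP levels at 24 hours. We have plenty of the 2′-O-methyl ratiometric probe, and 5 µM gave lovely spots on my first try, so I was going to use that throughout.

Hold off on 5 µM, which could itself push up your GFP message and protein. Some lines respond this way from approximately 1.6 µM, while detection may already be maximal at 0.4-0.8 µM. Those figures are tentative, especially for your shorter array, so spend the first week as follows.

On Monday, electroporate equally induced cells with 0, 0.05, 0.1, 0.2, 0.4, 0.8, 1.6 and 5 µM. Split each sample. At 3 hours, harvest RNA and measure GFP by cytometry. At 5 hours, fix a portion for single-molecule FISH against the GFP coding region.

On Tuesday, repeat the harvest and cytometry at 24 hours. Run quantitative RT-PCR and reject any dose whose RNA or protein departs from the zero-probe sample. FISH agreement cannot do this job, as extra transcripts appear in both channels.

On Wednesday, identify spots separately in each channel's z-stacks and divide the matches by each channel's total. Plot matched/FISH against dose, with two-color FISH showing what is achievable.

After replicating, take the lowest remaining dose on the flat part of that curve. Your 3-hour imaging time is fine.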